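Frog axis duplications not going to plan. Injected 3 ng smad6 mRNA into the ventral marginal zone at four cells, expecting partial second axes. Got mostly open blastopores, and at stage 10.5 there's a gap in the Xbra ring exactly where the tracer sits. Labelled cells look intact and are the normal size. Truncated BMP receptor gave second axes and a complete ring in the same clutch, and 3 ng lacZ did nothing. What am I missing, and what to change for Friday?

My best bet is that 3 ng is too much Smad6, and you are blocking Nodal/activin signalling as well as BMP. Smad6 prefers the BMP pathway, but that selectivity can fail at high doses. Xbra needs Nodal signalling through Smad2, so the injected cells fail to become mesoderm and the blastopore stays open.

Your controls fit this. The truncated receptor shows that BMP inhibition alone leaves the ring intact, lacZ argues against RNA load, and intact, normally sized cells make death or cleavage arrest unlikely.

For Friday, I would do the following:

- Titrate smad6 at about 100 pg, 300 pg and 1 ng per embryo, keeping a 3 ng group for comparison. Split each dose between the two ventral blastomeres, with constant volume and tracer.
- Requantify the RNA and check it on a gel, then use that one batch throughout, since potency varies between preparations.
- Repeat the truncated receptor and uninjected controls, choosing embryos with clear dorsoventral pigment differences.
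- Inject 30 to 40 per group, fix ten at stage 10.5 for Xbra, and raise the rest to tailbud. You want a dose that gives a complete ring, a closed blastopore and a partial second axis, usually without a head.

To test the explanation directly, treat animal caps with activin, with and without 3 ng smad6. Loss of Xbra induction or elongation would support it, and reduced phospho-Smad2 would be stronger evidence.

If the ring recovers but there are no second axes, check that the tracer is ventral and look at sizzled or phospho-Smad1. If BMP activity persists, try twofold steps between that dose and the lowest one that breaks the ring. Should there be no clean window, use the truncated receptor or a few tens of picograms of noggin mRNA for your duplications.

Score axes only in embryos that closed their blastopores, because failed closure can split a single axis and mimic a duplication.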